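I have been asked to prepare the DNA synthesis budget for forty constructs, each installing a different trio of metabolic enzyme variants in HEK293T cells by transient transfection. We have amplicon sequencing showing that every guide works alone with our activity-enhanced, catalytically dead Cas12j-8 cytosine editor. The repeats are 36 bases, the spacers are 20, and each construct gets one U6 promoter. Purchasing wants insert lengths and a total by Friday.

A hasty quote would make each insert about 80% longer than it probably needs to be, by including two tRNAs. I can see the temptation, since purified Cas12j cuts up its array with the RuvC site that our editor lacks in working form. Yet in HEK293T cells this editor does about as well with a plain three-spacer array as with single guides, and editing persists without a 3′ HDV ribozyme.

I will therefore price three consecutive repeat-spacer units. Allowing seven bases for initiation and termination gives 3 × (36 + 20) + 7 = 175 bases each, or 7,000 for all forty, plus cloning ends.

Few spacer combinations have been tried, so I will order a small batch first. Each array gets compared with its guides alone and with their three plasmids pooled, at fixed editor and total guide DNA. If arrays match pools within replicate variation, I will release the remaining order. I will reserve some money for reordered spacers or processing elements, to be spent only on arrays that lag behind their pools.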